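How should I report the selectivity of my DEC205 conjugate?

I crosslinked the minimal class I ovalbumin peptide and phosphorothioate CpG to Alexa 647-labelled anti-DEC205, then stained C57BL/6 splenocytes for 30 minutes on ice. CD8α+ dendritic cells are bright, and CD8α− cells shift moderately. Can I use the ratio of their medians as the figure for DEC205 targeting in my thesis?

Best answer: That ratio would credit DEC205 with staining your cargo may cause. A coupled minimal epitope can bind dendritic cells even on ice, staining receptor-negative cells and surviving receptor blockade. CpG adds another route.

Preincubate for 15 minutes with 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, singly and combined. Include a similarly loaded isotype conjugate. If free peptide reduces staining, rebuild with a longer peptide or, preferably, genetically fused ovalbumin, then retest. The evidence is mostly qualitative, so measure each drop yourself.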